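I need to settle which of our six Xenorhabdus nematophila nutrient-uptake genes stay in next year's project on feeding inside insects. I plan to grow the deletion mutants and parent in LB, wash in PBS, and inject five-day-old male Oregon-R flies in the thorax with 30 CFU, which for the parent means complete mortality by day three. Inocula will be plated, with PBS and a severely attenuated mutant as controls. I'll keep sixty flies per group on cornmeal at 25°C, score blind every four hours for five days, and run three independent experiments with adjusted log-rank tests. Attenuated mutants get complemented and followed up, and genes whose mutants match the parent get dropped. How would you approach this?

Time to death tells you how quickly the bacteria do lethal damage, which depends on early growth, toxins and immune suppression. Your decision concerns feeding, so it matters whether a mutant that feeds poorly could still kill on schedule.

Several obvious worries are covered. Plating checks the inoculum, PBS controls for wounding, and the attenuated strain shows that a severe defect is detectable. But would a moderate defect show? Losing one uptake route among several may only partly impair growth, and 30 CFU already kills every fly. If that dose overwhelms the host with room to spare, a weakened mutant could kill almost on schedule, and frequent scoring or replication would help little. The defect should count for more where the fly has some chance of containing the infection. Going lower is feasible, since at a mean of 10 CFU virtually every fly still receives cells.

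Before dropping anything, I would titrate the parent to about 90–95% mortality, starting near 10 CFU, and run every strain at that dose and one threefold higher, with inocula plated as planned. Compare both time to death and final survival, and follow up mutants attenuated at either dose. A match at 30 CFU alone means only that no difference was detected there.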